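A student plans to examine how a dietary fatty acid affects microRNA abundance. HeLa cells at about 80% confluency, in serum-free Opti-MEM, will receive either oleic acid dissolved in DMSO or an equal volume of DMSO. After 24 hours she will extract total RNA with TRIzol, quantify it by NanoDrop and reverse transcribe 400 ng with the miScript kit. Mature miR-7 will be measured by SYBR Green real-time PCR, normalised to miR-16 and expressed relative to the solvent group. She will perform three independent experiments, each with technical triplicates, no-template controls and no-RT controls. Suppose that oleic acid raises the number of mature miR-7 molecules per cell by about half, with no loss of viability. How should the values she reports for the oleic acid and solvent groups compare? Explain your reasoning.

Reverse transcription converts mature microRNAs into cDNA, which roughly doubles with each PCR cycle, so a more abundant target crosses the threshold earlier. Subtracting the miR-16 Ct from the miR-7 Ct corrects for differences in RNA input and reverse transcription. Comparing this difference between groups gives the fold change, calculated as 2^(−ΔΔCt).

This tracks miR-7 per cell as long as miR-16 per cell stays steady. To hide the increase, miR-16 would itself have to rise by about half. It is abundant and generally long-lived, the cells remain viable, and both groups share the DMSO and serum-free medium, so there is no particular reason to expect that.

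She should therefore report about 1.5 for oleic acid and 1.0 for the solvent group. This corresponds to a ΔΔCt of about −0.6, meaning that miR-7 crosses the threshold a little over half a cycle earlier after normalisation. Individual values will scatter around this, and her error bars should come from the three independent experiments after averaging the technical triplicates.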